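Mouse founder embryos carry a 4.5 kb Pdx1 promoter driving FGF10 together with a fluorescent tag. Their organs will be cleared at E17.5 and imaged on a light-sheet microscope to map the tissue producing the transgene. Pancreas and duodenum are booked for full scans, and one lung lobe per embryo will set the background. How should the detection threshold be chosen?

The cargo, FGF10, maintains progenitors, and early lung briefly expresses weak PDX1. Cells that would normally silence this promoter therefore make a signal that apparently preserves and multiplies them. It follows that lung can keep expressing the transgene, and a threshold set there could erase real signal. Expect malformed lungs in about half of founders. Because only one lobe may be affected, scanning one cannot clear the organ. Set the threshold from matching organs of nontransgenic littermates, scan every lobe separately, and confirm fluorescent clusters by transgene-specific in situ hybridization.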